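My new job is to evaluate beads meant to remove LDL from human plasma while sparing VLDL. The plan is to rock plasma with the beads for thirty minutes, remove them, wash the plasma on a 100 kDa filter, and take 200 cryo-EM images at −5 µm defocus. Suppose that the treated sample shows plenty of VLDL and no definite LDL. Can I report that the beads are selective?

I would be resting a claim on not seeing something, with a bigger object as my proof that the imaging works. That is unsafe whenever the view passes through a depth of other material. Its overlapping shadows can erase a small object and spare a large one, so seeing the large one says little about sensitivity to the small.

The shadows here come from plasma proteins, and they hide the very particle that the beads should capture. Completely inert beads could give me VLDL without definite LDL, and I'd be announcing a selectivity that belonged to the images.

I have to start from the fact that washing on a 100 kDa filter leaves enough protein to obscure LDL. Untreated plasma prepared this way already shows discernible VLDL, a few small vesicles and only putative LDL. Nor can I tidy things up with a 35 nm size exclusion column, since it depletes LDL itself and would also mimic working beads.

I'll split the plasma into bead-treated and mock-treated portions and measure LDL and VLDL in both by NMR, before any filtration. Selective beads should lower the first and leave the second about the same. From the micrographs I'll claim only that VLDL remains, and I'll mark any 18–25 nm candidates as putative.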